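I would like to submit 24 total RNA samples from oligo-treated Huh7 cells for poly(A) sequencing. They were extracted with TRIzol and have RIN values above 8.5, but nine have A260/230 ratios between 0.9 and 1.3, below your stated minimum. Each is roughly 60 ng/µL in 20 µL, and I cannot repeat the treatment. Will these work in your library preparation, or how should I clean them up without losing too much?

They will very likely work, and I would submit them without further cleanup. A low A260/230 after TRIzol usually reflects residual guanidinium, which affects the ratio noticeably at modest RNA concentrations. Poly(A) selection begins with bead capture and washes that remove most of it before any enzyme is added. You also have about 1.2 µg per sample, so a typical input of 200 to 300 ng leaves enough for another attempt.

Before sending them, check the nine spectra. A peak at 260 nm and an A260/280 of about 1.8 or higher are reassuring. A shift toward 270 nm suggests phenol, which inflates the apparent concentration, so measure all 24 by Qubit if your figures came from a NanoDrop.

If you find substantial phenol, or a library fails, use a small-elution column such as Zymo RNA Clean & Concentrator-5, add an extra wash and elute in 15 µL. Recovery is usually around 80% or better. RNAClean XP beads at 1.8 volumes are more convenient for the whole set. Try either on spare RNA first, and avoid reprecipitation, where a tiny pellet is easily lost. If the nine fall mostly in one treatment group, clean all 24 or none so that handling isn't confounded with treatment.

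Please flag the nine on your submission as below specification and irreplaceable, and keep 5 µL of every sample at −80 °C.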